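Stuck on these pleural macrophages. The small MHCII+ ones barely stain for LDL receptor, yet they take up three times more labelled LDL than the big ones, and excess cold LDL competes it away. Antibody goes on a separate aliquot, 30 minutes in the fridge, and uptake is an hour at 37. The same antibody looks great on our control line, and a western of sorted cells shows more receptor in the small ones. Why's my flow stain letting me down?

Your stain is probably accurate, but it only sees receptor sitting on the surface. LDL receptor cycles through endosomes every 10 to 20 minutes, so cells holding most of it inside can look dim in the cold yet load up on LDL over an hour at 37°C. Your western counts both pools, which fits.

The quickest test is to compare surface staining with total staining after fixation and saponin permeabilization, checking on your control line that the epitope survives. Alongside, give live cells labelled antibody for 30 to 60 minutes at 37°C versus on ice. Use Fc block and a matched isotype, since macrophages also drink antibody. High total staining and specific warm accumulation in the small cells would support a cycling pool.

The next possibility is that lipoprotein from the pleural fluid or your serum is masking the epitope. Preincubate the control line with unlabelled LDL on ice and see whether staining falls. If so, rest your cells for 30 minutes at 37°C in serum-free medium with BSA, or change clones. Avoid long starvation, which induces the receptor.

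Less likely, another receptor is contributing, as cold LDL also competes at SR-BI. A blocking LDL receptor antibody or Ldlr knockout cells would settle that. If the internal pool is confirmed, report surface receptor, total receptor and uptake as separate measurements.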